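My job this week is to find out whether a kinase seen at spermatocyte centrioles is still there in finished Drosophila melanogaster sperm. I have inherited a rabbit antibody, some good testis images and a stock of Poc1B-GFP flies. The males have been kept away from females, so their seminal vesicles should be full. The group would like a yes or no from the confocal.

The routine choice would be donkey anti-rabbit followed by a check for overlap with GFP, but that could say yes even if the kinase is gone. In mature sperm, most donkey or goat IgG secondaries light up the nuclear base unaided, partly overlapping the centriole. The good testis images offer no protection, because early stages can lack this background.

So I will detect with chicken IgY anti-rabbit or an alpaca nanobody, which so far appear free of this binding. After methanol fixation, BSA and primary, the squashes get the conjugate overnight at 4 °C. Three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS follow, then DNA stain and mounting.

Only a handful of these conjugates have been tried, so one slide of mature sperm gets secondary alone and must be blank at identical settings. Another gets matched nonimmune rabbit IgG, since my primary could stick too. Before I answer yes, I also want to see tagged kinase at that spot, or the stain lost from kinase-deficient sperm.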